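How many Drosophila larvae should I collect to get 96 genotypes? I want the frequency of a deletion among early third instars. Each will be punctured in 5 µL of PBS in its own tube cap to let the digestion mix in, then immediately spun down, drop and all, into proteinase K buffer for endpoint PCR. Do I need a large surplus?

Piercing a body that is under pressure can drive its organs out, and larvae of this age regularly lose gut and fat body that way in PBS. If yours had to live on intact, that would cut your yield, and you would puncture under mineral oil and leave them in it on ice for ten minutes.

Your larvae may well extrude tissue, but all of it goes straight into the digest. It has the same genotype inside or outside the animal, and nothing has to survive. Stay with PBS, and collect 96 plus your normal few spares for failed reactions.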